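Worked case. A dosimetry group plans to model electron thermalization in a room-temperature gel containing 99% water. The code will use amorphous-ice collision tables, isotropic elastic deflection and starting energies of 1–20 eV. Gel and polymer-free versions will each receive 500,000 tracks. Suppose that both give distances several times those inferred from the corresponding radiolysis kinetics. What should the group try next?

Most readers would first blame the description of the polymer, but that cannot explain an excess that persists without it.

What both versions have in common is a solid's parameters standing in for a liquid's. Sharing a chemical formula does not ensure that transport values carry over, particularly when they were extracted through a simplified model. Any mismatch then follows those values into every calculation that uses them.

The water in this gel is liquid, however firm the sample feels. In pure liquid water, ice elastic cross sections can scramble direction too slowly and so lengthen thermalization distances, most of all below 20 eV. The group might compensate by inventing strong electron trapping in the gel. The discrepancy has no established cause, and results from different laboratories conflict. Its extension to gels is only a suspicion, which makes the polymer-free version the place to check first.

The next run should replace the elastic table with mean free paths derived from liquid microjets, using their matching angular distributions and retaining the ice vibrational losses. A fitted multiplier is a poor substitute, because success at one energy can conceal failure at another. The polymer-free model should then be tested against photoinjection distances below 2.5 eV and a root-mean-square separation of about 7–8 nm at 8–14 eV. If it passes both, the group should rerun the gel with that module and see whether the gap from the gel's own kinetics also closes.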